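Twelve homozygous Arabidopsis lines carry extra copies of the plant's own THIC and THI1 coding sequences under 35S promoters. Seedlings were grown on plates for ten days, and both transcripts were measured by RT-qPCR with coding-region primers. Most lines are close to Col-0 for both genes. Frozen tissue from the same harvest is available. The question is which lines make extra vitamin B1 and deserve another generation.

A hasty report would call these lines silenced and could discard plants with more than ten times the normal free thiamin. To see why, consider what the primers count.

Let N be native transcript, G transgenic transcript, and W the wild-type amount. Coding-region primers report R = (N + G)/W. Reading R ≈ 1 as G ≈ 0 assumes that N still equals W.

Boosting the pathway can break that assumption. Thiamin pyrophosphate (TPP) represses native THIC through a riboswitch, and native THI1 apparently falls too, although it has none. If N drops as G rises, R barely moves. One equation cannot fix two unknowns, so G needs its own assay.

The vitamin is also a sum: total B1 = free thiamin + thiamin monophosphate (TMP) + TPP. Free thiamin is only about 3% of the wild-type pool, so a tenfold rise in it alone adds just over a quarter to the total. Each form therefore needs its own measurement.

The procedure follows from these two sums.

1. Keep the lines, and take RNA and metabolites from the same plates at one time of day.
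2. For each gene, amplify a transcribed region unique to the construct, confirming that Col-0 gives no signal.
3. Calibrate totals to Col-0 and transgene signals to a weak but confirmed overexpressor. The denominators differ, so subtraction cannot give N.
4. Quantify thiamin, TMP, TPP, and the precursors HMP and HET by LC–MS/MS. Treat half of each extract with phosphatase, and subtract untreated from treated values to obtain the phosphorylated pools.
5. Check that the molar sum of the three vitamers matches thiamin after treatment, then report free thiamin and total B1 separately.

Advance lines with expressed transgenes and elevated thiamin. Suspect silencing where transgene signal is absent and metabolites resemble Col-0. The fall in N is an inference from limited evidence, which you can test by assaying a native-only untranslated region.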